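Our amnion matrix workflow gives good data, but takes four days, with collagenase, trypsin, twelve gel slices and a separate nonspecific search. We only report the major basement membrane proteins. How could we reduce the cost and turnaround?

I'd drop the gel and the nonspecific search, and run one digest per sample in a single injection. The major basement membrane proteins are abundant enough not to need fractionation, so you should finish in about two days with a twelfth of the injections. Keep the collagenase, which breaks down amnion's abundant stromal collagen and releases the collagen IV NC1 domains.

A reasonable starting workflow is:

- On the first morning, treat 50 to 100 µg of finely minced matrix protein with purified bacterial collagenase, at about 1:50 by weight, in 50 mM HEPES, pH 7.5, with 5 mM calcium chloride for 3 to 4 hours at 37 °C. Keep your current conditions if they already fit the day.
- Denature the whole digest in 6 to 8 M urea, reduce with 10 mM DTT, and alkylate with 25 mM iodoacetamide. Don't discard the supernatant, because it contains the NC1 domains.
- Dilute below 2 M urea and digest overnight with trypsin/Lys-C at 1:50.
- Next day, spin to check that nothing insoluble remains, then acidify, desalt and inject about 500 ng on a 60 minute nanoflow gradient.
- Run one tryptic search with variable methionine oxidation and proline hydroxylation, and quantify by peak area. Nonspecific searching mostly adds collagen fragments that you don't need. Collagen IV should stay prominent without them, probably because its NC1 domains give intense tryptic peptides.

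Tissues differ, so before switching, run three existing samples both ways and check that you retain your reported proteins, especially laminin-332, collagens IV and VII, nidogen and perlecan. A collagen IV α1:α2 area ratio near 2:1 is a useful rough check. If collagen IV is weak, look at solubilization and the NC1 peptides first. It may rank higher by peak area than by spectral counts, so don't pool old and new numbers.

If collagen fragments crowd the chromatogram or material stays insoluble, use SDS with an S-Trap after collagenase, which costs a little more but washes away small fragments. Without that option, a short gel run cut as one band does a similar job. For large batches with a fixed protein list, a 20 to 30 minute PRM method is worth the setup time.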